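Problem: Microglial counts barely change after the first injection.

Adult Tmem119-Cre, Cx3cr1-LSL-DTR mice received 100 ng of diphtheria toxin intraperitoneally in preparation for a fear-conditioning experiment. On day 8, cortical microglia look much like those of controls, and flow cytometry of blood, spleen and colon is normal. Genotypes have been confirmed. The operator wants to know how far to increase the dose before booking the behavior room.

Check the lung before escalating. Its interstitial macrophages express both drivers and disappear at roughly a tenth of the dose that reduces microglia. They recover in about a week, so this panel and harvest day could both miss their loss.

Screen both genes across organs, prioritizing cells with current Cre protein and strong Cx3cr1 activity. Give single doses of 0, 50, about 150 and 500 ng, including toxin-treated littermates without the receptor. Collect brain, lung and other candidates together on days 1, 3 and 7 and during the conditioning window.

Among live CD45-positive lung cells, exclude F4/80-positive, CD11c-high alveolar macrophages, whose abundance masks depletion. Obtain absolute counts of low-side-scatter cells positive for CD11b, F4/80 and CD64.

Go higher only if microglial loss remains insufficient. If no dose is selective, add a low-dose behavioral group with confirmed lung depletion and intact microglia throughout. Altered freezing there argues against a purely microglial cause, although other high-dose effects remain uncontrolled. The dose gap rests on limited evidence, so measure it with your lot.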